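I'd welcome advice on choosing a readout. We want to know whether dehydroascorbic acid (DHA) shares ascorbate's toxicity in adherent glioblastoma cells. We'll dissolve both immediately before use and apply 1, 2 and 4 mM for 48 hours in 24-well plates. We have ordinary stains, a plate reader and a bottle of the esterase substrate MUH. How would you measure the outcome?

People tend to worry about DHA decaying in storage, but your fresh solutions cover that.

Think instead about asking treated cells to generate their own viability signal. A compound can alter that process and disguise what it has really done. High peroxide doses suppress a luciferase reporter of DNA damage, possibly by oxidation, so damaged cells seem unresponsive.

Your equivalent would be DHA raising esterase activity per cell and thereby looking innocuous. That explanation hasn't been tested, but MUH can miss nearly all of a DHA effect in glioblastoma, even with sulforhodamine B (SRB) protein staining down by about half. Both pick up ascorbate, so direct your scepticism at a flat DHA curve.

Read MUH, wash, fix those wells in cold 10% trichloroacetic acid for 30 minutes, and stain with 0.4% SRB. Count companion wells as well. If staining and counts decline, call DHA active whatever MUH says, and add a dead-cell stain before claiming that it kills.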